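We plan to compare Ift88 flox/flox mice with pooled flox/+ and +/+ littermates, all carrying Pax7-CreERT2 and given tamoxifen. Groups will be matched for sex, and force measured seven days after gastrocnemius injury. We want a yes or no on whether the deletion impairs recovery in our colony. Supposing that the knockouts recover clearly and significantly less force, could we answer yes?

Your control pool includes partly treated animals, and a baseline that has drifted towards the treatment leaves less difference to find. Toxicologists see this when repair inhibitors raise DNA damage in control airway cultures, crowding out the signal from a test chemical. Likewise, losing one Ift88 allele in muscle stem cells can reduce ciliation and regeneration, so your heterozygotes may well lower the control mean.

For that to mislead you, though, you would have to be estimating the size of the deficit or interpreting a failure to find one. You are asking only whether it exists, given a clear positive result. Partly impaired controls narrow the gap and cannot have created it. So keep the planned analysis and, if it comes out that way, conclude that the deletion impairs recovery.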